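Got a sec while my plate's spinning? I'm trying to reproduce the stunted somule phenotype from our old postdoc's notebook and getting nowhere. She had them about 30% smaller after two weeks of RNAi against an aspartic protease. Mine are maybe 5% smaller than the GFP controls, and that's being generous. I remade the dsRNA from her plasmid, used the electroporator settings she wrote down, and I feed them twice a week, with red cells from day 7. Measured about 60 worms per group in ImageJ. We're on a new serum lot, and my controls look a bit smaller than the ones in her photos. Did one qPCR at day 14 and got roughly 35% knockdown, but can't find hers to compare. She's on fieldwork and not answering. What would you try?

I'd go after the knockdown first, since 35% is probably too little to stunt them. Do you wash after the pulse, or replace the medium without fresh dsRNA? She may have left hers in. In newly transformed somules, gut genes (probably including yours) seem to be silenced mainly by dsRNA swallowed from the medium. That varies between labs, so test keeping 30 µg/ml in from the start.

A single day-14 reading can't tell you whether it started weak or wore off.

- If it's weak at days 3 to 4 even with dsRNA left in, check its quantity on a gel, as free nucleotides inflate the NanoDrop reading, and confirm her cuvette gap and buffer. Keep qPCR primers outside the dsRNA too, because carryover masks knockdown.
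- If it starts around 70 to 80% and fades, add 30 µg/ml at each feed.
- If it stays strong without stunting, suspect the serum. Your smaller controls hint at slow growth, which would shrink the difference. Check when she added red cells as well, since a gut protease phenotype may depend on feeding.

Next run, compare your current method with dsRNA left in and topped up, in two serum lots (hers if any survives), each with GFP controls. Take RNA at days 4, 7 and 14, and measure three wells per group blind, noting dark gut pigment as evidence of feeding.

Today, remeasure her photos your way, because 30% in area is only about 16% in length if they shrink proportionally. If good knockdown in well-growing worms still does nothing, try a second, non-overlapping dsRNA before spending longer on her result.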